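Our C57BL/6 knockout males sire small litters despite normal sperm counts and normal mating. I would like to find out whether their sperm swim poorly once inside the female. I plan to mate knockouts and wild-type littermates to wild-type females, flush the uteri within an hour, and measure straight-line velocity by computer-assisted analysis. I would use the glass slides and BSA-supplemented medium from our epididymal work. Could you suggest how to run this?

The software builds each velocity from the movement of a sperm head, so a head anchored to the slide scores near zero however hard the tail beats. Most fresh uterine mouse sperm anchor to glass even in BSA, perhaps because accessory gland secretions alter their surface charge. Epididymal sperm seldom do. With half the cells held, your mean would roughly halve, and unequal sticking between genotypes could mimic or hide a swimming defect. Dropping those tracks would leave only a selected subset.

1. Coat slides and coverslips with 0.5% (w/v) agarose in purified water, and dry them overnight.
2. Divide a fresh uterine flush between your current chamber and a coated one, both about 20 µm deep. Your strain and medium may change the sticking, and the coating may leave some behind.
3. Count head-attached cells among about 200 motile sperm per chamber, and make sure agarose does not weaken the beat. Do this for each genotype.

Once few cells of either genotype attach, record all males on that surface at that depth, and report attachment beside velocity.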